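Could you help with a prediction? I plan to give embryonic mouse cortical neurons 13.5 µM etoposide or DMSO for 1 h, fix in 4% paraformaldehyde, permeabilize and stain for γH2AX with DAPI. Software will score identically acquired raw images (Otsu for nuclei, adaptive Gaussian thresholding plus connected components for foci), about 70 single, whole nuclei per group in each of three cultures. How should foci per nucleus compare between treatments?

I start with what the stain reports, which is H2AX phosphorylation around DNA breaks. Could nondividing neurons escape etoposide? They have little topoisomerase IIα, but they retain IIβ, and transcription helps convert its trapped complexes into breaks that activate ATM. Phosphorylation takes minutes, so an hour at 13.5 µM should be ample.

Next I ask what the software would see in a nucleus with no damage. Adaptive thresholding finds pixels brighter than their surroundings, so with no offset or minimum object size it can turn noise and chromatin texture into dozens of foci. That could erase the difference, but it requires permissive settings. Real foci span several pixels and stand well above background, so an ordinary contrast and size cutoff should separate them. I would check that the masks are nearly empty on visibly blank DMSO nuclei, then fix those settings for both groups.

Could strong damage hide itself? Connected components counts touching foci as one, and a local threshold discounts uniform staining. To remove the difference, though, most treated nuclei would have to collapse to the few objects seen in controls. At this dose I expect mainly punctate staining, with some merging that trims the increase.

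I therefore predict clearly more foci per nucleus with etoposide in all three cultures, probably severalfold more. As a rough estimate, DMSO nuclei should show zero to a few foci and treated nuclei around ten or more, with the most crowded ones somewhat undercounted.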